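Under ultraviolet light, a diazirine probe bonds to whichever RNA it is touching. If it already bears a desthiobiotin capture tag, unrelated RNAs can swamp its real target, probably through weak binding by the tag or linker. The general point is that a handle added for detection can contribute interactions itself.

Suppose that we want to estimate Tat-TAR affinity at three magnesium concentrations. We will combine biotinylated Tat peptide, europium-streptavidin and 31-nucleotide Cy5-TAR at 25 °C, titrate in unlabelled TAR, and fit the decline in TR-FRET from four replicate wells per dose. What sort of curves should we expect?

The fit assumes that labelled partners associate only as native ones do, but any contacts that the labels introduce get counted too.

| Probe experiment | Binding assay |
|---|---|
| Capture tag | Biotin-streptavidin |
| True target | Binding at TAR's bulge |
| Unrelated RNA | Signal that needs no bulge |

Expect weak, incomplete displacement and misleading affinities. Clustering on streptavidin may be responsible.

The probe can be tagged after crosslinking, but these labels must be present while the partners are bound. Replace them, judging candidates by signal loss, because the brightest can be nonspecific. Biotin fails on either partner. Keep the short RNA, and use 50 nM FLAG-peptide with 2.5 nM europium anti-FLAG. At each magnesium concentration, verify that bulge deletion lowers the signal, and that unlabelled wild-type TAR competes while bulge-deleted TAR doesn't.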